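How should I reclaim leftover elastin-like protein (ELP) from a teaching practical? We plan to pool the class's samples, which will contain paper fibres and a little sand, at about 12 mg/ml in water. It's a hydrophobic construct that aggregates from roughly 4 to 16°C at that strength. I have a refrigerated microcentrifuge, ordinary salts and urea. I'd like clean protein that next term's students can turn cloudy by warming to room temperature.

Best answer. You need to separate solids from something that, even at fridge temperature, is on the verge of becoming a solid itself. It's tempting to treat such a threshold as a switch, but the change is spread over many degrees. At the bottom of the range most material remains recoverable, and how much you keep depends on how long you centrifuge, probably because small aggregates go on settling after the coarse stuff is down.

Your sand and fibres will pellet quickly, so a generous half-hour spin would mainly remove ELP. As a rough guide, expect to keep 80% after a brief spin and 65% after 30 minutes. Those numbers are from one construct, and yours may differ.

Chill the pool thoroughly, spin for 2 minutes at 4°C and 17,000 g, and take off the supernatant promptly. Run both fractions on a gel, allowing for their volumes, to see what you lost. Go longer only if debris remains. Then leave the supernatant at room temperature for 30 minutes, spin for 20 minutes at 25°C, and redissolve that pellet in cold water.

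Leave the urea on the shelf while you try this. At 4 M it can keep the protein from aggregating even at 50°C, which would spoil both your recovery step and the demonstration.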